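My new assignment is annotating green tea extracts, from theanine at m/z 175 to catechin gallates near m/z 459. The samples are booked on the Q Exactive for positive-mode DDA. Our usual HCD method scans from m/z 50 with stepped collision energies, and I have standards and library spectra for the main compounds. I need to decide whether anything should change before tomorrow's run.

With precursors this heavy, I would hesitate on an Orbitrap Fusion. There, HCD fragments above roughly five times the first mass can fade, so I would start near 85 and gather smaller fragments separately. Even on that instrument, laboratories' experiences are mixed.

These samples are going on a Q Exactive, where starting at 50 works. Raising it would only sacrifice small diagnostic ions. I will keep the method, check a catechin gallate standard against its reference spectrum as usual, including the heavy fragments, and run the batch.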